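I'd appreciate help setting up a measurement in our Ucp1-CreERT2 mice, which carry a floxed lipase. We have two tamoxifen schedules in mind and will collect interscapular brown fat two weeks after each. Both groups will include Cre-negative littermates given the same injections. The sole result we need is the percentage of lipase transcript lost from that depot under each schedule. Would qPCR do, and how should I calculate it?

Yes, qPCR suits this well. The driver needs wider scrutiny when someone calls it tissue-specific or attributes a whole-body phenotype to brown fat. It can activate the Ai9 reporter in a few choroid plexus cells, which ordinary organ panels omit, and whether floxed genes are deleted there is unresolved. You, however, want only the transcript loss within a depot that you are sampling directly. Whatever produces the brain signal, that measurement holds, and you need no reporter cross.

Dissect the same depot from each mouse and trim away adjoining white fat. Place a primer within the floxed exon, confirm that amplification efficiency is near 100%, and include controls without reverse transcriptase. Choose reference genes that stay stable across your groups.

For each animal, subtract the reference Ct from the lipase Ct to get ΔCt. Subtract the mean ΔCt of the Cre-negative littermates on the same schedule to get ΔΔCt. The percentage lost is 100 × (1 − 2^(−ΔΔCt)). Treat each mouse as one replicate, and report the loss for each schedule with its confidence interval.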